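Dear student,

Seeing little copper in a cartridge extract of river water, a hasty reader would decide that little was bound to organic matter. Yet at natural pH, most of the organic carriers are charged and never stick to the cartridge. Any trap that favours certain molecules gives a product that partly reflects its own preferences.

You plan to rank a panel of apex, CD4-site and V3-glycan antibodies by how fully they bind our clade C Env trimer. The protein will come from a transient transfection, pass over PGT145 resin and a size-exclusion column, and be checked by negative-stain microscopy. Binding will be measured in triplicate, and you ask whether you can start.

Your ranking would rest on whatever one trap retains. The resin is your cartridge, with fit to an apex antibody deciding retention, and it may leave about half the trimers behind. I would expect it to flatter your apex antibodies.

Less obviously, the bias can reach epitopes well away from the apex, probably because whole molecules are selected along with their glycans. In one clade C trimer, PGT145 purification depresses CD4-site and V3-glycan binding compared with PGT151 or 2G12, though all the preparations look native. You could underrate two whole classes.

Add one comparison first. Share a single harvest among those three resins, use the same size exclusion, and run your panel by surface plasmon resonance at matched capture. If the order changes, report it by column, with the less selective 2G12 as your reference.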